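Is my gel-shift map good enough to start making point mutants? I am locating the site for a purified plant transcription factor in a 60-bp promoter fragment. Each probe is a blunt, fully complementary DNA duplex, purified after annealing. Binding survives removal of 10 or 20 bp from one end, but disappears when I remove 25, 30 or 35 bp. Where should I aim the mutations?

Most people would mutate just inside the last endpoint that still binds, and that is right here. Consecutive failures can deceive with folded, single-stranded RNA, where a partly removed structure may disrupt the core until deeper cuts clear it away. Your probes are fully paired DNA duplexes, so shortening them leaves no unpaired arm to cause that trouble. Keep the 20-bp deletion as your working probe. Scan substitutions inward from its trimmed end, starting with the first five base pairs, and run the unmutated probe alongside them.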